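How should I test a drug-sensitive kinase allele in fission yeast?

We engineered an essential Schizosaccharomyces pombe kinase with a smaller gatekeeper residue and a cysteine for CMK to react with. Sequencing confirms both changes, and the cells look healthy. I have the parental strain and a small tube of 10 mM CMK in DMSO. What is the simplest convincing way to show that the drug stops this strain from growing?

Most people would dose a flask once and follow its optical density, but that can make a working allele look useless. In budding yeast, inhibition in liquid can start wearing off within about one cell cycle, while the same concentration in agar prevents growth for days. The suspected reason is that cells replace the kinase as available drug runs low.

Dilute your stock 1:1,000 into cooled YES agar for 10 µM CMK, and pour 0.1% DMSO controls. Spot density-matched, threefold dilutions of mutant and parent on each, reaching single colonies. Once the controls have grown, look for a strong defect confined to the mutant on CMK. Vary the concentration if the answer is unclear.

For liquid work, blot a substrate's phosphorylation before and 15 minutes after adding 20 µM CMK. Longer experiments may need another dose every 20–30 minutes, with verification by blot.

Even in budding yeast, labs report mixed results, and the behavior may differ in S. pombe. Run a liquid culture alongside your first plates to check.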